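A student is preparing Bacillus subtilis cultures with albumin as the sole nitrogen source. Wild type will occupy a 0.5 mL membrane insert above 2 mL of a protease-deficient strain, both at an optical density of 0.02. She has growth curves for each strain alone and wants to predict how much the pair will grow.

The prediction follows from tracing the nitrogen. Wild type spends resources on protease, protease releases peptides, and peptides diffuse to both strains. Whatever the mutant consumes cannot become more protease-making cells. Single-strain curves omit this drain, so we must count consumers throughout the connected liquid.

Cell number scales with density times volume. The mutant contributes 0.02 × 2 = 0.04 units and wild type contributes 0.02 × 0.5 = 0.01. The non-producer fraction is therefore 0.04 / (0.04 + 0.01) = 0.8.

At that fraction, she should be prepared for neither strain to grow measurably. Moving wild type to the well gives 0.01 / 0.05 = 0.2, where both should grow well.

Because swapping also changes position, she should test several inoculum ratios and albumin concentrations with wild type kept in the insert. An insert over cell-free medium will separate dilution from suppression by the mutant.

The threshold is approximate, and results in other organisms are mixed, with some mixtures eventually matching or beating pure producers. She should check by reading each culture until it levels off, initially allowing nine days if static at 30°C.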